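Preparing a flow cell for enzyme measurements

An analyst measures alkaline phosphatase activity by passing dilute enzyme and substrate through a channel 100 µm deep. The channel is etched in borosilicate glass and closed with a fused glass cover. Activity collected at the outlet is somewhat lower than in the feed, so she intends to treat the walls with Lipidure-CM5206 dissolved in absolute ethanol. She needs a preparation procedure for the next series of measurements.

Every wall of this channel is glass, so the intended ethanol solution is appropriate. A different solvent is called for on PDMS, which may bind just as much protein after ethanol coating as before. For that elastomer, 0.5 wt% polymer in one volume of ethanol to nine of chloroform gives lasting protection, apparently because the swollen surface traps polymer chains. Glass swells in neither liquid, and chloroform offers no such benefit. The analyst should clean the channel, fill it with her solution, empty it and dry it thoroughly. After a buffer rinse, she should remeasure enzyme recovery.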